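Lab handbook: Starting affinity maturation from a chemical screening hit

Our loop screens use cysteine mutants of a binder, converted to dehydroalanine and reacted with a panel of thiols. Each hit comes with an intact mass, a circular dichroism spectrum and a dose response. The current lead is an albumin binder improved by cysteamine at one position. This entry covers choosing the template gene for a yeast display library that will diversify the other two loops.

Do not order a library with lysine fixed at the hit position until you have tested that mutant. Lysine resembles the adduct in charge and size, but thiol addition gives a D/L mixture and yeast makes only L. The gain could depend on the D epimer or on a loop rearranged during the reactions. Neither cause is established, and mass and circular dichroism exclude neither. Plan for a template that lacks the gain and may bind worse than the parent.

1. Prepare fresh adduct as the reference. Treat reduced, desalted precursor (75–100 μM) with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Add 500–1,000 equivalents of cysteamine for about an hour. Set both times by LC-MS, because sites differ in accessibility.
2. Assay the parent, the adduct, the lysine mutant and the lysine mutant given the same chemistry in one dilution series. This comparison decides the template. The last sample shows whether treatment alone helps.
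3. Place the adduct at neighboring positions to detect a generic charge effect. Confirm that treated parent keeps its mass, to exclude reaction at native disulfides.
4. If a lead is an amyloid inhibitor, also compare mechanisms, since similar delays can have different causes. Fit unseeded curves for the products of the elongation constant with each nucleation constant, and isolate elongation with about 30% seeds.
5. Fix lysine in the library only if it matches the adduct in dose response and mechanism. Otherwise, build on the parent, then install the adduct on the selected clones and check whether the gains combine.
6. Keep a budget for modification, including close relatives such as dimethylated cysteamine. Reassay each larger batch, because mass cannot reveal the epimer ratio.

Evidence for this failure to transfer is thin and its frequency is unknown, so let step 2 settle each case.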